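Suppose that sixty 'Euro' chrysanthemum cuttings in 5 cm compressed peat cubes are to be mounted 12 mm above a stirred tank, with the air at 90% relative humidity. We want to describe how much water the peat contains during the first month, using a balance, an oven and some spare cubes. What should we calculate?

Start with how water reaches a cube. Without roots in the tank, splash or watering, it gains none and dries. After several days roots cross the gap, and surface tension can pull them together. If we assume that the spaces between them act as fully wettable channels, the rise is about h = 15/r, in millimetres. A 0.5 mm radius gives 30 mm, comfortably above our gap. This makes wicking the likely reason that bundled cubes can exceed 70% water by volume, whereas some new transplants hold under 30%.

The overall mean is thus a sum of each kind of cube's share multiplied by its moisture. Neither quantity can be recovered from that sum, so both must be measured.

Record gap and cube height. With the cubes unmoved, since lifting can create bundles, count those with no immersed roots, separate roots and continuous wet bundles. Dry spares of each kind shortly after transplanting and after establishment, taking percent water as 100 × grams lost / 125. We will report a share and a water content for each kind at each age.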